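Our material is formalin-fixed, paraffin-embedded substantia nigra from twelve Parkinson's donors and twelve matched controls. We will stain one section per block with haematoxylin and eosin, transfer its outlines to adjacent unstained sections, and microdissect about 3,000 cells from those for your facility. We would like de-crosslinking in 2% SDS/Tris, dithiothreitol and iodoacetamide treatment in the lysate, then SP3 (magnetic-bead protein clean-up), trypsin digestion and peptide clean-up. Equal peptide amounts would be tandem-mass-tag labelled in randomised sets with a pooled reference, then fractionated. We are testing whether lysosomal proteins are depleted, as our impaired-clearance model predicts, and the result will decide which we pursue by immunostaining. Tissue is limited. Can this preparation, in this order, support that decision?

Your first constraint is the amount of protein. A sectioned nigral neuron should contain a few tenths of a nanogram to about one nanogram, so 3,000 would give roughly 1–3 µg before losses. That is small but within the range of SP3, and combining labelled samples provides several times more for fractionation. I would expect coverage of abundant lysosomal proteins, such as cathepsins and LAMPs, with patchier results for scarce ones.

The chemistry is in a workable order. Heating in SDS/Tris extracts protein and reverses much of the cross-linking, and both reduction and alkylation work in that lysate. SDS would inhibit trypsin, but SP3 removes it first. Tris would compete for the tags, but two clean-ups precede labelling. The histological dyes never enter the sample, since you collect from unstained sections. Randomised sets and the pooled reference address batch differences, while tag ratio compression should mainly shrink changes without reversing them.

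That leaves what goes into the tube. Parkinson's nigra has lost many dopaminergic neurons, and equal peptide loading corrects for quantity but not for cell mixture. Collecting whole outlined regions could therefore make neuronal loss look like lysosomal depletion. Collecting comparable cells largely avoids this, and although a neuron about 30 µm wide persists through only a few sections, its neuromelanin is visible without staining. Your outlines can locate the area while the pigment confirms each target. The result will describe surviving neurons, which are also the ones you can examine by immunostaining.

Yes, this preparation can support choosing candidates, and I would proceed in the order you propose. Just confirm during dissection that you are collecting pigmented neurons by the same criteria in both groups.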